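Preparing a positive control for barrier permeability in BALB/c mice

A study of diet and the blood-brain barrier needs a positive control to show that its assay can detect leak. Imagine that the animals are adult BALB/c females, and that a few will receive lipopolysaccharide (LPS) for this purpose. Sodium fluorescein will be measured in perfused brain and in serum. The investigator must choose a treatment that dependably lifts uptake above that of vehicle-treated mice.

A large single dose is tempting, but it may become lethal before it becomes useful. In C57BL/6 mice, where this difficulty is known, one evening injection can yield scant leak at 3 mg/kg and deaths at 5 mg/kg. Young C57BL/6J males given 2 mg/kg on two successive evenings develop leak, with low mortality on the evidence so far. Laboratories differ in what they find, so compare both schedules in a few BALB/c females under approved humane endpoints.

Inject O55:B5 LPS intraperitoneally one hour after dark onset, either as 4 mg/kg once or as 2 mg/kg twice, a day apart. Include PBS controls for each. Twenty-four hours after dosing ends, record survival and give 100 µL of 100 mg/mL sodium fluorescein subcutaneously. At 45 minutes, anesthetize, sample serum and perfuse. Uptake is tracer per gram of brain divided by tracer per microliter of serum.

Failure of both schedules calls for checking the lighting, LPS potency and assay. Otherwise, use the single dose as the positive control if it gives distinct, survivable leak, and the two-evening schedule if it alone does.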